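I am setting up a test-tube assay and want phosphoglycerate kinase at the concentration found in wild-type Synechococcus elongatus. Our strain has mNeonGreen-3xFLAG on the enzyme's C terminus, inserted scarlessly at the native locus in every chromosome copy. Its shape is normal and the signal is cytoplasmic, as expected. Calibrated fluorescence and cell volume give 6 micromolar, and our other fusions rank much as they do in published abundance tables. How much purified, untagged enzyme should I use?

Center the assay on 12 micromolar. In this organism, expect a protein carrying this C-terminal tag to be about half as abundant as its untagged form, even when it is a core metabolic enzyme. The wild-type concentration is the tagged concentration divided by r, the tagged-to-wild-type ratio, so the working estimate is 6/0.5.

Your agreement with published rankings does not justify using 6 micromolar, because halving every protein leaves their order intact. Better optical calibration would not help either, since the cells really contain less enzyme.

The factor rests on thin evidence, so also run the assay at 6 and 18 micromolar to cover no loss and a larger one. Check a western blot for free fluorophore, which would have inflated your starting figure.

If your conclusions change across that range, measure r. Grow about four matched cultures each of tagged and wild-type cells, compare shared native peptides in whole-cell lysates by mass spectrometry, and normalize to the bulk proteome. Then divide 6 micromolar by the ratio you obtain.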